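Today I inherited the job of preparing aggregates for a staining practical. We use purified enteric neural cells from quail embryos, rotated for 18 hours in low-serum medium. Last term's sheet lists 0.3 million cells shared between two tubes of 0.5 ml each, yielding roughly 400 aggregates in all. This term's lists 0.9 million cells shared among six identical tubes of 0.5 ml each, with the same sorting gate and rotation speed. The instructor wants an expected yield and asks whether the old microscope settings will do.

With three times the cells, my first estimate is three times the aggregates at the same size. Is there any reason to distrust that? There would be if the extra cells were crowded into the same volume. Above roughly 0.5 million cells/ml, these cultures tend to make smaller aggregates, and the count can then outrun the input.

Last term, however, we had 0.3 million cells in 1 ml, and now we have 0.9 million in 3 ml. Both work out to 0.3 million cells/ml, with the same volume in every tube. Each tube simply repeats the earlier culture, and the cells are no more crowded than before.

I will quote 400 × 3, or about 1,200 aggregates, allowing for ordinary variation between preparations. The old objective and size cutoffs can stay. On the day, I will count the cells after they recover from sorting, make one suspension and mix it well as I divide it among the six tubes. Then I will harvest at 18 hours as usual.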